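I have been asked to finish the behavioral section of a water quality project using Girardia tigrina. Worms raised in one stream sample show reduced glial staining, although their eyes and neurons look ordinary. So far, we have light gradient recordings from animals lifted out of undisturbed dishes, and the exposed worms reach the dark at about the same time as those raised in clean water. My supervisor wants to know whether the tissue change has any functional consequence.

Phototaxis in rested planarians can stay nearly normal despite glial loss, so these recordings cannot settle the question. I need to see how the animals perform after prolonged stimulation, and a quick swirl may not supply enough.

I will record five minutes from the gradient's center, then put exposed and unexposed worms in equal volumes of clean planarian water for 20 minutes of orbital shaking. My starting settings are 50 to 100 rpm and a direct LED at 25 to 30 centimeters, with no warming. Since this species needs its own calibration, I will ease off if spare unexposed worms struggle. The second recording must follow promptly, with no pause in darkness.

Scoring every worm each minute, with darker positions higher, I will calculate (exposed after − exposed before) − (unexposed after − unexposed before), allowing for batches and repeated measures. A negative value would reveal a hidden impairment.

The approach rests on limited knockdown evidence, so I will replicate it here. Partial loss may show little, and the water could harm other tissues too.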